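A bacterium packed with the activator BjaR turns on its reporter before any inducer arrives. It's meant to be a sensor, but surplus activator drives transcription unprompted, narrowing the gap between off and on. Make much less activator, and the gap widens.

Now take hepatitis B core protein under the microscope. Some mutants gather in the nucleus, yet a generous supply of viral polymerase tends to keep them in the cytoplasm, like wild type, possibly by drawing them into complexes. In both cases, oversupplying one part blurs the contrast being measured.

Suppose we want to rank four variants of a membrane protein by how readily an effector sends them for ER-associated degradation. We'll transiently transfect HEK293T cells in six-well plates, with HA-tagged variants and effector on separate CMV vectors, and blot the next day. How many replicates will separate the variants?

Before counting wells, notice that we're comparing proteins made far above their natural level. Such abundance can outrun whatever normally tells them apart. Our surplus component is the substrate, and our threatened contrast is between sensitive and resistant variants. All four might look stable, however often we repeat the blot.

In HeLa cells, a CMV-driven substrate can largely survive even when bound by plentiful effector, probably because the cell's own degradation machinery saturates. For HEK293T that's a suspicion, so run a pilot. Move the variants to a weaker promoter, such as SFFV U3, and check its strength in these cells. Try 50 to 500 ng per well at constant total DNA. Work where lowering expression no longer reduces the fraction that survives the effector. Only then tune the effector, and use the scatter at those doses to choose your replicate number.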